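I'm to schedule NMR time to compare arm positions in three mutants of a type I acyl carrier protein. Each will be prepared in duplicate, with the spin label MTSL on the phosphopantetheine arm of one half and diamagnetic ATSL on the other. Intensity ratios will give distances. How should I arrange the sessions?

This assumes that differently labelled halves behave alike, but a label can supply stickiness of its own. In bacteria, mCherry can make a protein fragment localise when it otherwise wouldn't, probably by pairing with itself.

My sticky label could be ATSL. If it splits reference peaks and I pick one component, I'll overestimate distances, perhaps differently for each mutant. Duplicates would just repeat the error.

ATSL can hold this arm in two long-lived states, probably surface-docked, doubling the best peaks while the mass shows one species. That's known for just one protein, but it's avoidable. I'll book two sessions per MTSL sample, paramagnetic first. Between them go fivefold excess ascorbic acid, two hours at 25 °C, and checks of pH and peak recovery. Each reduced sample will be its own reference.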